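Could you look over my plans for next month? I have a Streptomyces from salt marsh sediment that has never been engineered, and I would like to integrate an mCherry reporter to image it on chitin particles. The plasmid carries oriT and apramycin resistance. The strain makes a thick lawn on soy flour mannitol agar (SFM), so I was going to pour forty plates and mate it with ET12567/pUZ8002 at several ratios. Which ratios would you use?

Spend half those plates on casein starch agar before worrying about ratios. A new isolate can thrive on SFM and give no exconjugants there at any ratio, while giving plenty on another medium. The reason is unknown and the evidence is limited, so compare them directly.

1. Make the agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.
2. Grow your strain on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Collect spores where they are most abundant, but don't assume that predicts mating success.
3. Pour SFM, casein starch and any better sporulation medium with 10 mM MgCl₂.
4. Add S17-1 as a second donor. It methylates DNA, but can deliver upwards of ten times the colonies if your strain doesn't restrict it.
5. Heat the spores for ten minutes at 50 °C, then pregerminate in broth for two hours at 37 °C. Combine 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, avoiding a hundredfold donor excess. On every medium, include a plasmid-free donor mating, which should yield nothing resistant.
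6. Mate for 14–20 hours at 30 °C. Overlay with nalidixic acid and apramycin, perhaps 50 µg/mL each over the whole plate volume, after checking those doses on your strain.
7. Wait ten days or longer. Please keep shiny, bald colonies, as they may be exconjugants that recover on selective agar without added magnesium or calcium.
8. Calculate exconjugants per recipient colony-forming unit, but choose by colony count, since you only need a tagged strain.
9. Check both junctions and loss of the empty attachment site by PCR. Image beside the wild type, because hyphae can autofluoresce.

If spores disappoint, try unheated, homogenized young mycelium with 60 mM CaCl₂.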